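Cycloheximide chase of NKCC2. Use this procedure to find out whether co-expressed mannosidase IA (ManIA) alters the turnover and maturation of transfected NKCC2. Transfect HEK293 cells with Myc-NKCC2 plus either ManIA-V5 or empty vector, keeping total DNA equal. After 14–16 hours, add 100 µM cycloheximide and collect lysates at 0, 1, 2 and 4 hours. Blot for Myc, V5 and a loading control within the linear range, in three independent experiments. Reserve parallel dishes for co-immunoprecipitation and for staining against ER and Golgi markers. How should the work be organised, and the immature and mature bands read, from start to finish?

The chase follows two connected pools. Immature, core-glycosylated NKCC2 runs at roughly 120 kDa, and the mature, complex-glycosylated form runs more diffusely at roughly 160 kDa. The immature band can fade through either maturation or degradation, so reading it alone could mislead. This is manageable because both forms appear in the same lane.

Mannose trimming by ManIA could also shift the immature band, but removing a few sugars is far too small a change to confuse the two forms. Another concern is that HEK293 cells may handle NKCC2 differently from kidney tubule cells. They have the general ER quality control and Golgi machinery involved, however, and both arms share that background. Host differences would matter for a claim about the native tubule, but are unlikely to distort this comparison.

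The work can proceed as planned. For each experiment, split each transfection among the four time points and the parallel dishes, add cycloheximide at 14–16 hours, and lyse cold with protease inhibitors. Denature gently to limit transporter aggregation, run both arms on one gel, and check that V5 persists through the chase. Confirm band identity once with Endo H, which should shift only the immature form, and PNGase F, which should shift both. Correct for loading, then express immature, mature and summed signal relative to each arm's own time-zero total, and also plot immature decay from its own starting value. Faster immature loss with less mature gain and a faster fall in the sum indicates increased degradation, testable with MG132. Immature loss matched by mature gain indicates maturation, while a persistent immature band with little mature gain indicates retention. Matching curves mean no detectable effect over four hours. Co-immunoprecipitation then shows which form associates with ManIA, and staining shows where they overlap, with the conclusions stated for HEK293 cells.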